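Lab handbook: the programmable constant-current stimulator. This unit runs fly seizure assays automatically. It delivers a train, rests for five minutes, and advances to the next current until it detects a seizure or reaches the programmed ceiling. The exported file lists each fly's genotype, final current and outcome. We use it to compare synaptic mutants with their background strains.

1. Pilot a second program that begins comfortably above the current at which responders usually seize, with the same ceiling. Weak opening trains can apparently protect flies through the rests, so reaching the ceiling does not prove a high threshold.
2. Randomly assign fresh flies of every genotype to one program each. This matters most, because protection can differ by genotype and will not simply cancel against the control.
3. Confirm giant fiber responses with single pulses, because a failed preparation also registers no seizure.
4. Compare genotypes on the fraction seizing within each program, using Fisher's exact test. Average currents describe only the responders.
5. Compare each genotype across programs before modeling thresholds. Fixed thresholds predict equal fractions, whereas resistance seen only from the low start suggests an effect of earlier trains.
6. If the programs disagree, add a delayed high-start group, since the longer program also keeps flies mounted longer.
7. Return to one program only where agreement is demonstrated. Support for this effect is limited and comes from voltage steps, so verify it on this unit.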